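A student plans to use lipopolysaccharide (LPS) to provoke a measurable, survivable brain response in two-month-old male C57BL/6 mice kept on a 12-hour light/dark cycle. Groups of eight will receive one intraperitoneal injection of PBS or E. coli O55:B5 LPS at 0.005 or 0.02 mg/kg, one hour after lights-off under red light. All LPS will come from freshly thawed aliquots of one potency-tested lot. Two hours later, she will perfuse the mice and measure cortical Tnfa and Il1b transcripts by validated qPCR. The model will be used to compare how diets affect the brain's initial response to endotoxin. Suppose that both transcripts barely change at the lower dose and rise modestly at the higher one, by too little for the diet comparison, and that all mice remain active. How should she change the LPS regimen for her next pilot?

The higher dose, 0.02 mg/kg, gives a 25 gram mouse only half a microgram of LPS. That can stimulate peripheral immune cells, but little LPS enters the brain. The early cortical response depends largely on circulating endotoxin and cytokines signaling through blood vessels and nearby immune cells, so a small peripheral challenge should produce a small cortical signal. Almost no change at the lower dose, a modest rise at the higher one and continued activity all suggest that she is near the bottom of the dose-response curve.

Could something else explain the weakness? Inactive LPS is unlikely because the lot was tested and the aliquots are fresh. The qPCR is validated and detects a rise. An occasional injection may land in the gut, but that would produce scattered nonresponders rather than a generally weak group. Time of day affects endotoxin sensitivity, yet it is held constant here, and injection in the dark should not prevent a strong response to an adequate dose.

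Sampling later is tempting, but Tnfa and Il1b are induced rapidly, and two hours is a sensible time to catch both. Repeated injections might produce more brain inflammation, but each exposure changes the response to the next through tolerance or priming. A diet effect could then reflect altered adaptation, whereas her question concerns the initial response.

That leaves the size of the single dose. Lethal doses in healthy young mice are generally around ten milligrams per kilogram or more, depending on the preparation, so she has considerable room. Merely doubling the dose would probably leave her with another weak signal, while a near-maximal challenge could conceal differences between diets.

She should keep the single injection and the two-hour collection, and compare PBS with 0.25 and 1 mg/kg. A clear rise in both transcripts is very likely, along with some lethargy, so she should monitor the mice against agreed humane endpoints. The lower of the doses that gives enough signal should go forward to the diet study.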